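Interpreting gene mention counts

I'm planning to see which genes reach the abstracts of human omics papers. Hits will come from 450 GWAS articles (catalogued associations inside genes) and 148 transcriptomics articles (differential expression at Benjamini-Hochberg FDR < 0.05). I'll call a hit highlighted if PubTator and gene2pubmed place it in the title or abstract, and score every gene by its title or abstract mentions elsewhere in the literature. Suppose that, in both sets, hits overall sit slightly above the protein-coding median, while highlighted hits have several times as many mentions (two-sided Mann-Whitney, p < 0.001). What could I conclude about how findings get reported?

A gene passes through two selections here. It first becomes a hit through an association or expression change, and then competes for a place in the abstract. Its biological state does not change between these steps, but its reputation becomes visible to the authors. The supposed results show little enrichment for fame at the first step and a large enrichment at the second.

One concern is that a marginal, obscure gene could scrape past the cutoff and then be reasonably ignored. To explain a severalfold gap, however, statistical strength would have to track popularity closely, with weak hits forming most of each list and the strong ones being mostly famous. Some correlation is plausible, since abundant transcripts are both easier to detect and more studied. But an FDR of 0.05 limits the expected share of false discoveries, and GWAS significance depends on allele frequency, effect size and sample size, with no direct dependence on a gene's literature. The same pattern under such different selection rules makes lenient cutoffs an unlikely main explanation. Comparing only the strongest hits would measure their contribution.

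A gene also continues its career after publication, so being highlighted could itself generate later mentions. This happens for landmark discoveries, but it would have to multiply the literature of the typical highlighted gene to account for the shift in ranks. That is unlikely across hundreds of ordinary articles, and counting only mentions that predate each article would remove the effect.

The reasonable conclusion is that these studies find genes across a broad range of familiarity, while their titles and abstracts disproportionately feature those already well studied. Most of the skew enters between the hit list and the summary. The counts do not establish the motive, which could include easier interpretation, known disease relevance or expected reader interest.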